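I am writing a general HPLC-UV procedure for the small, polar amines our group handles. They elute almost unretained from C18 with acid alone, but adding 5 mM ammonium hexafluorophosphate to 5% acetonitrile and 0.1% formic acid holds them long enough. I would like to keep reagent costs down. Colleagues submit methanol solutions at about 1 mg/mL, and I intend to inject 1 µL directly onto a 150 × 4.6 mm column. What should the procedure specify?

Above all, specify 20 mM salt in the aqueous component. A chaotropic counterion can be plentiful enough to retain an amine yet too dilute to keep its peak stable. Near 5 mM, a single microlitre of methanolic solution may give a different profile each time, despite occupying under a thousandth of the column's liquid volume.

Next, ask colleagues to submit samples in mobile phase, particularly for larger injections. The higher salt level makes 1 µL of methanol much more likely to be tolerated. Allow low salt together with methanol only as a fallback, limited to 0.5 µL.

State that excessive retention is to be corrected with more organic solvent or a higher temperature before anyone reduces the salt.

Finally, require about six superimposed runs for each new amine, at its highest concentration and with the actual diluent and volume. Acceptance should depend on width, tailing and absence of shoulders as well as area precision. This matters because the evidence behind these numbers is narrow, and the point between 5 and 20 mM where peaks become reliable is unknown.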